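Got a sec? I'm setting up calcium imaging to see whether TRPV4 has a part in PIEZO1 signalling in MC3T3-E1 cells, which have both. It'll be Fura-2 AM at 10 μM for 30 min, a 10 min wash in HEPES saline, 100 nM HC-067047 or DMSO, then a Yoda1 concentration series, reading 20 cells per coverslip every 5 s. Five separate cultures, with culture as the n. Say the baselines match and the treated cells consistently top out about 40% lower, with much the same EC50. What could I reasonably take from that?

Let's put the dose beside the potency first. HC-067047 inhibits mouse TRPV4 with an IC50 of roughly 20 nM, so at 100 nM we expect around 80 to 85% block. Its recognised off-target effects need higher concentrations, making them an unlikely source of a 40% loss.

Next we check whether the dye runs out of range. Fura-2 has a Kd of roughly 0.2 μM and flattens as calcium approaches micromolar levels. That would compress the larger control response most, so it would understate our difference. Loading at 10 μM adds some calcium buffering, but both groups get the same load.

We can therefore reasonably conclude that TRPV4 activity contributes to the Yoda1-evoked calcium response in these cells. A lower maximum with a similar EC50 fits TRPV4 amplifying the signal after PIEZO1 opens, without changing apparent Yoda1 sensitivity, and matching baselines argue against a shifted starting point. We can't infer that the channels touch, or that TRPV4 carries exactly 40% of the calcium, because both the dye and calcium handling are nonlinear. We would report that about 40% of the maximal measured response is sensitive to TRPV4 inhibition.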